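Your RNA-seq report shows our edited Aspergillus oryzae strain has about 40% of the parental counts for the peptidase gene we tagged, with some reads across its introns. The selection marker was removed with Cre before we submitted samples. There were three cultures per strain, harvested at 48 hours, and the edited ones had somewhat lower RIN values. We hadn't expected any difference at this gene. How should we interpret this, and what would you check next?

I'd treat the drop as provisional, because RNA quality differs along with genotype. There are three main explanations.

1. Degradation or culture differences may be responsible. Degradation skews counts, especially in poly(A) libraries, and peptidase expression at 48 hours is sensitive to nutrient depletion and pH. Check whether counts track RIN, coverage is 3' biased, or other peptidases have shifted.
2. The edit may have reduced the transcript, particularly if this gene alone changed. Cre leaves a loxP site, which, like the tag or a displaced terminator, can disturb RNA processing. Sequence the locus, checking the frame and splice sites. In a short fungal intron, loxP can reduce expression even with the splice signals intact, possibly by forming a hairpin. This doesn't hold everywhere, so if yours sits in one, compare that intron's splicing with the parent's by RT-PCR. Move the tag or scar if implicated. About 7 bp upstream of the start codon may suit the scar better, provided it adds no ATG, but recheck expression.
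3. Reads spanning the tag may have been lost in mapping. Realigning to the edited sequence and counting only shared exons will settle that.

Some intronic reads are normal in fungi. They suggest a splicing defect only if retention relative to exon coverage exceeds the parent's, while widespread intergenic reads suggest genomic DNA.

Start with the existing alignments, then run RT-qPCR on fresh, DNase-treated RNA of matched quality at 24 and 48 hours. Include an independent edited clone, two reference genes and no-RT controls, and freeze the mycelium immediately. If the drop persists in both clones, suspect the design and measure peptidase activity before deciding to rebuild.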